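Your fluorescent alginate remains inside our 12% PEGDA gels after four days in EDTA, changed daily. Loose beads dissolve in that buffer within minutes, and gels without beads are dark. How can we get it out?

The alginate has most likely dissolved but is trapped. EDTA removes the calcium without shortening the chains, and the mesh of 12% PEGDA is typically only a few nanometers, too tight for them to escape. More EDTA is unlikely to help, so you need to cut the chains or give them a way out.

Two other things may contribute. PEGDA can soak into the beads before curing and polymerize around the alginate, or some labeled material may become grafted to the network. To tell, slice a spare gel through the beads, wash it overnight and image the cut face. If opened cavities empty while buried ones stay bright, it is simple trapping. If opened sites contain solid gel, PEGDA got in.

For existing gels, rinse out the EDTA and try alginate lyase at about 1 to 10 U/mL in neutral buffered saline at 37 °C for one to three days. The enzyme also enters this mesh poorly, so test a thin slice first. If only the edges clear and the gels are cell-free, try 10 to 20 mM sodium periodate overnight in the dark, followed by a day or two of washes at pH 8 and 37 °C to fragment the oxidized chains. Check stiffness afterward, and treat loose beads alongside, since bleaching could pass for removal. Signal that survives digestion even at cut faces suggests grafting.

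For the next batch, pack the beads until they touch, at roughly 60 to 70% by volume, so the pores connect to the surface. Shorten the alginate too, since even low-viscosity grades can be too long to escape. Before labeling, stir a covered 20 mg/mL solution at 80 °C for three days, dialyze against water at a 3.5 kDa cutoff and freeze-dry. This can help in thin GelMA gels, but results vary and your PEGDA may hold even short chains, so image the center of a pilot gel beside one made with untreated alginate. Cure promptly after mixing to limit infiltration. If you need isolated pores, gelatin beads have the same trapping problem, so a looser network made from longer PEGDA is the better change.

If you only need cell-free, fluid-filled cavities and the cut test shows you have them, the remaining alginate may be acceptable. Unlabeled beads would then remove the background fluorescence.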